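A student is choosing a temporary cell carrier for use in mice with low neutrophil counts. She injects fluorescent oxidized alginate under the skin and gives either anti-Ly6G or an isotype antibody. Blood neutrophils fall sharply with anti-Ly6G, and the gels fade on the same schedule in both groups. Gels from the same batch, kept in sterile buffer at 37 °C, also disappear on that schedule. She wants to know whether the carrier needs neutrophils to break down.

Question 1. When would unchanged degradation after antibody treatment be misleading?

It can mislead when breakdown depends on oxidants from cells. Some neutrophils escape depletion and keep entering the implant, and even a few may supply enough oxidant to sustain the usual rate. Before calling them dispensable for such a material, you would test mice lacking the phagocyte oxidative burst, then ablate the cells and see whether degradation resumes as they return.

Question 2. Which observation decides whether that concern applies here?

The gels disappear just as quickly in sterile buffer, where there are no cells. Hydrolysis alone is therefore fast enough to account for the loss in mice. The word "oxidized" describes how this alginate was prepared, a treatment that makes it susceptible to hydrolysis.

Question 3. How should she analyze and report the experiment?

She should divide each gel's fluorescence by its early baseline, find the time to 50% signal, and compare groups with a confidence interval. She can report that breakdown is consistent with hydrolysis and does not require neutrophils. Additional mouse strains and irradiation are unnecessary.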